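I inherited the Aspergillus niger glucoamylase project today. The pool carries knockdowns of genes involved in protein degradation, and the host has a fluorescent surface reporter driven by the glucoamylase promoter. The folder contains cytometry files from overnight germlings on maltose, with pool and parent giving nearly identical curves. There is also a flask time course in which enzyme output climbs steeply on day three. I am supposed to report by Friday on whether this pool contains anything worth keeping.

Calling the pool empty could discard good producers. Degradation probably restricts yield only when secretion is heavy, and these germlings were read well before that. I will induce pool and parent into day three, digest the mycelium in osmotically stabilized buffer, and sort protoplasts that outshine the parent. In Trichoderma, a surface reporter stays usable after wall removal, but I must check that in Aspergillus. If the curves still overlap, I will harvest later. The timing explanation is unproven, and only flask assays of regenerated clones will establish better glucoamylase secretion.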